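A fluorescent reporter virus is meant to tell you how much of a culture is infected. But when the virus fuses and kills cells, their light goes out, and the worst infections get scored as none. You recover those still attached by looking for their clumped nuclei. Whenever being counted requires a cell to keep something working, you risk missing the cells that have changed most.

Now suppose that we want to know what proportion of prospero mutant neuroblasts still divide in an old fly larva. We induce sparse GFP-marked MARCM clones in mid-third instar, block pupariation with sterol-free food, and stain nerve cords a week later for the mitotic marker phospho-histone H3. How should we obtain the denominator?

The mutation is permanent, but the green label needs upkeep, just as it did in the dish. If idle cells go dark, a green denominator omits them, and the tumor will look smaller and probably more mitotically active than it is.

And many do go dark. Within about a week, these late-induced neuroblasts become quiescent-like and often lose GFP, probably because transcription falls. They don't give us fused clumps of nuclei, so we need a different landmark: they still contain the neuroblast protein Miranda.

So stain for Miranda, and search that channel for three-dimensional clusters of extra neuroblasts. Leave out the solitary normal ones, whose positions you learn from controls matched for age and diet. Then divide the mitotic cluster cells by all the cluster cells, green or otherwise.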